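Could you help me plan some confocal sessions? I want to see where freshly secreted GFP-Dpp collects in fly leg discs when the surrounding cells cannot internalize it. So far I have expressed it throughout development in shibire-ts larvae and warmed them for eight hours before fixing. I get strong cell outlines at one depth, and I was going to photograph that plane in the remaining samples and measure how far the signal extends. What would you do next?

First, make expression start when the block starts. Your discs already contain Dpp before warming, so those outlines could reflect old protein or a large accumulated dose. For Hedgehog in wing discs, this changes the answer: constitutively expressed protein builds up on basal membranes, whereas protein induced with the block forms apically biased puncta without that buildup. Dpp may behave differently, so it needs its own comparison.

1. Add Gal80ts to your stock, and express wild-type Dynamin and a fluorescent marker in the producing cells. Rear at 18°C, then shift to 32°C. Try eight and 24 hours initially.
2. Prepare uninduced and unblocked controls, and keep your present stock as the constitutive control. Fix promptly, since minutes at room temperature may partly restore uptake.
3. Image the whole epithelium and lumen in steps of about 0.5 µm. Let XZ projections decide which planes you show, and check whether peripodial cells express the construct.
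4. Adjust intensity and volume cutoffs until uninduced discs yield few particles, starting from a minimum volume of 0.03 µm³. If the signal is continuous, measure intensity, because counts will be unreliable.
5. For puncta, find the shortest three-dimensional distance to the marked source. Divide each disc's binned counts by its total before averaging. Compare per-disc medians, 90th percentiles and fractions within a Dpp response zone measured in your own tissue.
6. Score puncta in orthogonal views against cortical phalloidin and the receptor Thickveins, since a dot need not be an endosome. A working block should increase the surface share and deplete internal receptor-positive dots.

If the induced and constitutive patterns match, rule out leaky expression at 18°C before accepting the agreement. Either way, you will learn where tagged, Gal4-driven Dpp accumulates. Its route will remain open, especially as fixation can destroy thin protrusions.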